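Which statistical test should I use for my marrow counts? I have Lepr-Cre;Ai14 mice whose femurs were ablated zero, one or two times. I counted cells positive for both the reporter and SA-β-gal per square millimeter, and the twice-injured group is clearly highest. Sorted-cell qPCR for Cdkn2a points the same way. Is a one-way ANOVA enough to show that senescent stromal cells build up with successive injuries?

No test on that count can show it. Repeated ablation converts stroma into adipocytes that remain reporter-positive, and the staining tends to lie mainly in them. You may be measuring a change in fate. The qPCR comes from a mixed population stripped of most fat cells, so it cannot say which cells stained.

Restain with perilipin and LepR, resolving cell boundaries in z-stacks. Calculate each animal's percentage of SA-β-gal-positive cells twice, once among adipocytes and once among LepR-positive cells lacking perilipin. Test the second percentage for your stromal question, and show adipocyte numbers beside it.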